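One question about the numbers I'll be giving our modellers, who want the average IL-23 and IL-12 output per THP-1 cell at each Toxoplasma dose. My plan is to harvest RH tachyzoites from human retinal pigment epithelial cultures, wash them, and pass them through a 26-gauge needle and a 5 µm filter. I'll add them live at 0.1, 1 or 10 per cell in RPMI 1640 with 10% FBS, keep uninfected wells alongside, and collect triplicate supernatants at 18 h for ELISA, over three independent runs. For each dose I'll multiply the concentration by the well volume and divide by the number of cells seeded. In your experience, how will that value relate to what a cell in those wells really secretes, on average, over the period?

Concentration times volume gives the amount of cytokine present at 18 h, so what matters is whether the seeded count represents the cells that made it, and whether most of what they made is still there.

The obvious worry is host cell death at ten parasites per cell. RH tachyzoites divide roughly every six to eight hours, so by harvest most vacuoles will hold only about two to eight parasites, and the main wave of egress comes later, at around two days. Heavily infected cells may die sooner, but cytokine they have already released stays in the well. Even a steady loss of 20% of the cells would lower the time-averaged count by only 10%. A twofold error would require extensive early death, which is unlikely here.

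Growth pushes the other way. Undifferentiated THP-1 cells double in roughly 35 to 50 hours, so if you count them at infection, the average number over the period would be at most about 15 to 20% higher. Infection should reduce that, and PMA-differentiated cells barely divide.

Some cytokine could also be degraded or taken up. However, both proteins are reasonably stable in serum-containing medium over this interval, and THP-1 cells are unlikely to consume much of either, so I would expect only a modest loss.

Your value should therefore be a good approximation of the real average secretion per cell, with these biases amounting to roughly 20% or less and the least certainty at the top dose. Give it to the modellers as pg per seeded cell over 18 h, with the uninfected values alongside. Label it as an average over all cells, infected or not, since at a dose of 0.1 no more than about a tenth are initially infected.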